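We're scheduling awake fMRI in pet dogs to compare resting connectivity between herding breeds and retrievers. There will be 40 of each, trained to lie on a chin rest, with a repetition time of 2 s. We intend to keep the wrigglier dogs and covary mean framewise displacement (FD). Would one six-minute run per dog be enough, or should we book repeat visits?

That depends on what the runs must measure, and at present you ask them for only the average of a changing interference. Records with the same average can be built from very different events, which need not disturb a measurement equally. Describing those events also tends to take more data.

A collie that freezes and then startles could score the same as a retriever that shifts gently throughout. Any resulting artefact might pass for a breed difference or obscure one. In people, mean FD misses reproducible variation in spikiness, spectrum and autocorrelation. In dogs I can only suspect the same, so your schedule should let you check.

Book repeat visits. Spectral features and the Hurst index of persistence are noisy in single human runs, and about 45 minutes per subject is the best-supported starting point, though dogs may need a different amount. Compute these features along with magnitude and skewness, and see whether they agree between visits. Average them for each dog, standardize, and compare the breeds on their principal components. Adjust for about five initially, then use permutations to test whether motion features predict the remaining connectivity. Increase the number until that prediction disappears.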